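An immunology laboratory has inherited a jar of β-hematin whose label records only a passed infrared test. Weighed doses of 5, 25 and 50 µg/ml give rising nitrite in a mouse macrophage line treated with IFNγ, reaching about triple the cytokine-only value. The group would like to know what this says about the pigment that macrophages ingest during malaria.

Write the reading as N = N₀(1 + a), where N₀ is nitrite with IFNγ alone and a is the relative contribution of the crystals. Then a = N/N₀ − 1.

Weighing fixes the mass, but a also depends on crystal size, which the infrared test does not establish. At 50 µg/ml, expect a to be about 2 for aggregated nanocrystals and about 1 for parasite-sized synthetic crystals. These values are known from just one mouse line. Surface area is the suspected cause, yet a tenfold size difference only doubles a, so dividing by area would overcorrect.

Size must therefore be fixed physically. Acidify stirred hemin solution dropwise over 20 minutes, then anneal unstirred at 70°C for 18 hours. Accept the washed product only if electron microscopy shows uniform 0.8–1.0 µm crystals.

Finally, factor the desired comparison:

a(jar)/a(natural) = [a(jar)/a(validated)] × [a(validated)/a(natural)].

The first factor may be near two. The second may be below one, since sparse evidence suggests that lipid-bearing natural pigment can exceed acid-precipitated material of unknown size. The product could lie on either side of one. Measure all three materials together at equal heme doses.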